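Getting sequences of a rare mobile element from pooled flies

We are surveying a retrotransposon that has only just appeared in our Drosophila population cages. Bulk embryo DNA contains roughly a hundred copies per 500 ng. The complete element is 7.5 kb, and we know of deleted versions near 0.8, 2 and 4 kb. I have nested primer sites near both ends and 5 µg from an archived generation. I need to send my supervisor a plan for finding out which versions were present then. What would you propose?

A quick feasibility estimate would wrongly tell your supervisor that the complete element cannot survive in a shared PCR. Assume gains of 1.9 for short molecules and 1.5 for long ones, compound over forty cycles, and you predict an excess of about 10,000-fold. Those gains are guesses, and the forecast is far too pessimistic for short rounds separated by purification. Acting on it would spend your archive on size fractions you probably do not need.

Propose about six independent reactions, each handled as follows.

1. Give 500 ng six cycles in 50 µl with LongAmp Taq and outer primers, then purify with 1.0× beads.
2. Label both ends in two cycles with nested primers bearing UMIs and universal tails. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb. Confirm in a pilot that your smallest version survives this.
3. Amplify everything recovered for ten cycles with universal primers, allowing ten minutes at 65°C for extension.
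4. Purify with 1.0× beads, elute in 30 µl, and put 10 µl into new mix. Repeat to reach four rounds in total. This is the step to protect, probably because it renews reagents and clears primer artifacts.
5. Look for multiple bands reaching 7.5 kb, remembering that brightness reports mass. Work out ligation input as fmol ≈ 1,515 × ng / mean bp.
6. Sequence with filters that admit the 0.8 kb form. Group by UMI pair, reject chimeric pairings, and aim for about 15 reads per group.
7. Merge sequences of similar size above 99.5% identity. One template acquires several UMIs, so only appearance in separate reactions shows multiple copies.

Expect to recover roughly one copy in eight. Nearly identical elements will collapse together, primer mismatches cause dropouts, and proportions may still be biased. Experience is limited to proviruses in human DNA, so practice on current flies, compare lengths against limiting dilution, and fractionate only if long products are lacking.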